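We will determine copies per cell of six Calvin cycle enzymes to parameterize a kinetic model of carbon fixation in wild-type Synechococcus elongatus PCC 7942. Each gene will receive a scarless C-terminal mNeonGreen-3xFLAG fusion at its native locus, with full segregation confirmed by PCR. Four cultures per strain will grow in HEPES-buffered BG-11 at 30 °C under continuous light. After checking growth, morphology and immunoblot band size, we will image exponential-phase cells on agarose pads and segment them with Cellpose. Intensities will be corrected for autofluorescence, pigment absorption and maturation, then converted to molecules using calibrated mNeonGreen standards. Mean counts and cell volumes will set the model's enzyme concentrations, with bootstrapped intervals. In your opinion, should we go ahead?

The model needs enzyme concentrations in wild-type cells, whereas the microscope counts fusion proteins in engineered ones. The optical risks are reasonably covered. Pigment fluorescence, absorption and immature fluorophores are all corrected for, while full segregation excludes untagged chromosome copies in this polyploid organism. Substantial cleavage of the tag should appear on the immunoblots.

However, a fusion could be counted accurately and still be present at the wrong level. Adding roughly 30 kDa can change folding, assembly or degradation, and the inserted sequence can alter transcript stability or translation of a downstream gene. Scarless editing prevents none of this. Several Calvin cycle enzymes are oligomers, and Rubisco must also pack into carboxysomes. Normal growth offers limited reassurance, because an enzyme with spare capacity could fall substantially without slowing division. A band of the correct size shows that the fusion is intact, but an anti-FLAG blot cannot compare it with the untagged protein. Any shift would pass directly into the model's maximum rates, however narrow the bootstrapped intervals.

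Converting counts to concentrations could also mislead, since Rubisco occupies only a small part of the cell. That depends on how the model represents compartments, however, and does not undermine total copies per cell as an input. Likewise, inhibition by CP12 affects activity rather than abundance and should be limited under continuous light.

The work should go ahead with one addition: measure the six enzymes in the untagged parent and the tagged strains under the same conditions, using targeted mass spectrometry of shared native peptides. Where abundance agrees, use the imaging counts, and where it differs, rescale them by the measured ratio. A large shift is far from certain for any one enzyme, but it is quite plausible in at least one of six, and the present checks could easily miss it.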